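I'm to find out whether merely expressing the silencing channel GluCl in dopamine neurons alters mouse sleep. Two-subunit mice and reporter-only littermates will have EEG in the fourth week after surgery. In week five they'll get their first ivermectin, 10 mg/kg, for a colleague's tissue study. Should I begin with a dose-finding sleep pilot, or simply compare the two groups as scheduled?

A drug aimed at one target, alongside an outcome with many inputs, makes me pause. Any second action on that outcome gets charged to the target, as when a blocker of force-sensitive channels also inhibits a platelet ATP receptor and inflates their apparent share of clotting. Ivermectin at 10 mg/kg can itself raise wakefulness and cut NREM and REM sleep, imitating the silencing of sleep-promoting cells. That's why silencing experiments start at 5 mg/kg, with 2.5 apparently too little.

But the drug has to be given before the sleep is measured. My recordings finish in week four, when no mouse has yet received any. A dose pilot would tell me nothing about them. I'll keep the schedule and compare wake, NREM and REM time between the groups directly.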